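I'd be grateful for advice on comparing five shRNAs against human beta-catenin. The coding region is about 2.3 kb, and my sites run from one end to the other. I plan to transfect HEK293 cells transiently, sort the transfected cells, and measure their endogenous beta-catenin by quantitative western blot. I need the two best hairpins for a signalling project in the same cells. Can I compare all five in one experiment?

Yes, you can. I would suggest short target fragments if you were screening on a long GFP reporter, since 1.5–3 kb inserts make most HIV-1 Gag, Pol and Env hairpins look weaker in transient HEK293 assays. Your blot, though, measures protein made from the native message, so there is no artificial insert to mislead you. A hairpin that struggles there would struggle in your project too. Include a non-targeting control, normalise to loading within the blot's linear range, repeat in three transfections, and keep the two that deplete beta-catenin most.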